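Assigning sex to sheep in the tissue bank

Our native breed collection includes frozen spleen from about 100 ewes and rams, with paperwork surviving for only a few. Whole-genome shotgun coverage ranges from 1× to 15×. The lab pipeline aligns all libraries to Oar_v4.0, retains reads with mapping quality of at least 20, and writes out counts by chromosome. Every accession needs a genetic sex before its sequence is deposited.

A quick run with human thresholds would report rams, hardly any ewes, and a mass of undetermined accessions. Those thresholds require females to clear an X-to-autosome ratio of 0.80, whereas normal ewes on this assembly sit around 0.74 and rams around 0.42. Do not order more sequencing, because the shortfall is systematic.

1. Convert each chromosome's count to reads per base, so that long and short chromosomes are comparable.
2. Divide the X value by each autosomal value. Record the mean as Rx and the standard deviation divided by √26 as SE, since each call needs a measure of uncertainty.
3. Plot Rx for all identically processed accessions before setting cutoffs, because theory does not tell you where the sexes will lie. If only one mode appears, add known-sex controls, as clustering would split even a single-sex batch.
4. With two modes visible, run k-means with k = 2. Label the upper cluster XX despite its distance from 1.0, because both sexes are shifted downward.
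5. Place two cutoffs inside the gap, leaving a zone between them so that doubtful samples are not forced into a class. This choice has the greatest effect on the result. Our starting values are 0.65 and 0.50.
6. Enter XX when Rx − 1.96 × SE > 0.65 and XY when Rx + 1.96 × SE < 0.50. Enter all others as undetermined. Using the interval guards against noisy estimates.
7. Confirm that the upper mean is nearly double the lower, as copy number predicts, and compare calls with the surviving paperwork. This matters because the starting values lack validation against recorded sex.
8. Investigate mixtures or chromosomal abnormalities in accessions outside both clusters. A narrow interval near 0.74 is ordinary for a ewe and does not itself suggest contamination or mosaicism.
9. Recalibrate for a new assembly, species or filter, or for ancient DNA. Incomplete assembly is the suspected but untested cause, so the size of the shift may change.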